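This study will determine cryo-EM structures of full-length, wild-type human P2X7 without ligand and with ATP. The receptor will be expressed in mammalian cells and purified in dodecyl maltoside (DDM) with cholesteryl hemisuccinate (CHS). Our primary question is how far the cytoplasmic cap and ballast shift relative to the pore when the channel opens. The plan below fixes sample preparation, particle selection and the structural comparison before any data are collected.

The customary approach would be to adopt a rodent purification and refine all good particles together, but this risks a map that omits the region we intend to measure. In contrast to the mouse and rat proteins, human P2X7 prepared at low CHS can yield two particle classes with nearly matching extracellular and transmembrane domains. Just one carries density for the cap, C-cys anchor and ballast, so a good overall resolution can conceal a poor cytoplasmic map.

**Extraction.** Membranes will be homogenized in Tris-buffered saline containing 15% glycerol and solubilized in 40 mM DDM with about 17 mM CHS Tris salt. This approximate doubling of the mouse recipe's CHS is our principal design choice. We adopt it because it yields human maps with the cytoplasmic domain in both states under study, although the part CHS plays in that outcome remains unsettled.

**Purification.** Subsequent buffers will match those for mouse. Affinity chromatography will use Tris-buffered saline at pH 8.0 with 5% glycerol, 1 mM DDM and 0.2 mM CHS. Size exclusion will use CHS-free buffer containing 20 mM HEPES at pH 7.0, 100 mM NaCl and 0.5 mM DDM. One pool will supply both sets of grids.

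**Map acceptance.** Each map must allow the cap, anchor and ballast to be traced. Visible CHS will not be a criterion, because the open receptor displays none even when complete.

**Weak density.** A faint cytoplasmic region will trigger focused 3D classification and a gel to test for proteolysis. If complete particles are sufficiently numerous, we will refine them without altering the preparation. Absent density will not be scored as an ATP-induced movement.

**Comparison.** We will build one model per state from the complete reconstructions, superpose the models in a common frame along the pore axis, and report the displacement and rotation of the cap and ballast.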